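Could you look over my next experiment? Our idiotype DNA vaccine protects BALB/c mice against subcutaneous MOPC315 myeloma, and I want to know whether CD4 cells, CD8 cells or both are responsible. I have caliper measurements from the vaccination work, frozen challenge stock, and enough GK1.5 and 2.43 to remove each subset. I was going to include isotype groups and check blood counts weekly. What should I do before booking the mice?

Begin by finding out whether those antibodies bind your myeloma. Tumors can carry markers of other lineages, and MOPC315 reportedly expresses CD4. The evidence is thin, so check your own stock. If GK1.5 suppresses the tumor while removing protective helpers, the effects can cancel, even with perfect blood counts and isotype controls.

1. Stain the challenge cells with GK1.5 and 2.43. Include Fc block, viability dye, isotypes and splenocytes as a positive control. Repeat on tumor from untreated mice, gating out host lymphocytes, since expression may change in the animal.

2. Give unvaccinated mice each antibody or its isotype and follow tumor growth. Any slowing is independent of your vaccine. Anti-CD4 also removes regulatory T cells, but slowing that persists in hosts without T cells favors direct action.

3. For any target the tumor carries, change the experiment. I would transfer negatively selected T cells from vaccinated or control donors into naive mice before challenge. That tests sufficiency, while transfers with and without the subset test necessity. Alternatively, knock out the tumor's target and confirm that growth and vaccine protection remain while the direct antibody effect disappears. Deficient hosts are another option, although priming changes too. Each needs validation. Dosing earlier is unreliable because antibody lingers.

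4. For targets the tumor lacks, cross vaccine or control with antibody or isotype. For CD8, start two days before challenge with 100 µg every other day for two weeks, then dose weekly, adjusting to measured depletion.

5. Under each antibody condition, calculate protection as mean log burden in controls minus that in vaccinated mice. The subset's contribution is isotype protection minus depleted protection. Depleted controls must grow tumors well above the detection limit, and this calculation cannot reliably correct for direct killing.

If protection holds or improves and direct action remains possible, report that subset's role as undetermined.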